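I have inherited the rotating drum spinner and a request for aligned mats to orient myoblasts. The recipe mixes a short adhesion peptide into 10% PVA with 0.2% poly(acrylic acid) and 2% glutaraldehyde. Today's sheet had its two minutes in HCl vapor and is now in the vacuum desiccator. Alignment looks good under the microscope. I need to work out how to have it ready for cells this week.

My instinct is to rinse off the acid, but aligning fibers does nothing to secure blended peptide. Starting with water or medium would leach it, leaving adhesion like plain PVA's. So I'll put the dry sheet straight into 1 M NaOH (corrosive) for 12 hours at room temperature, and only then wash with medium until the pH holds at the fresh medium's value. That should make coupling unnecessary. Evidence covers just one formulation, so I'll check attachment after gentle shaking against peptide-free mats given the same alkali soak.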